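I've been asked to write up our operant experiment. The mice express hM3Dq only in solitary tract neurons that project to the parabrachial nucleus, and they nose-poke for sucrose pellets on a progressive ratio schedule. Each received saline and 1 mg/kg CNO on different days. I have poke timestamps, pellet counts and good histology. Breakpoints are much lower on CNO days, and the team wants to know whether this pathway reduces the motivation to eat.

A low breakpoint arises whenever a mouse stops working, whether it has lost interest in food or its whole metabolism has slowed. Our boxes record both identically. At 1 mg/kg, CNO can push brainstem neurons hard enough to bring on a torpor-like state, and precise targeting offers no protection when those neurons are the cause.

So I need measurements we never took. I'll borrow calorimetry cages, acclimate the mice, and give saline or 0.03, 0.1, 0.3 or 1 mg/kg while tracking intake. I'll take thermal images before dosing and at 2 and 24 hours. I want hourly expenditure to catch brief slumps, using (3.941 × VO2 + 1.106 × VCO2)/1000 to convert ml/h into kcal/h.

Then I'll repeat the task at the weakest dose that reduces eating with temperature and expenditure unchanged. Perhaps that will be 0.03 mg/kg, though evidence from one population can't guarantee it here. I'll check sickness through conditioned taste avoidance too. For now, my draft must give the dose and acknowledge that general suppression could explain the breakpoints.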